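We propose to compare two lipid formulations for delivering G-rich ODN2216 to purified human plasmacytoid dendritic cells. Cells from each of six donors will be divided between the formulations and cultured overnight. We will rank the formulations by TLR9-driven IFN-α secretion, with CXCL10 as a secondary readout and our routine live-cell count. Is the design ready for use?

Review. Donor variation would ordinarily be my first objection, but each donor supplies both arms.

I also paused at reading secreted proteins after delivering G-rich DNA. Secretion can give a distorted picture if a treatment represses translation broadly while exempting some messages. In monocytes, this DNA can silence interferon along with most protein synthesis, yet CXCL10 keeps flowing and makes the cells seem well. For that to distort this ranking, the DNA would have to suppress the interferon response being measured.

The proposal, however, concerns TLR-driven interferon from plasmacytoid dendritic cells, which is not suppressed in this way. ODN2216 is a standard inducer of that response, and the ranking rests on interferon itself. I recommend proceeding as written, with no translation assays added. Use equal oligonucleotide doses and cell numbers, dilute the supernatants into the ELISA's range, and compare IFN-α between formulations within each donor.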